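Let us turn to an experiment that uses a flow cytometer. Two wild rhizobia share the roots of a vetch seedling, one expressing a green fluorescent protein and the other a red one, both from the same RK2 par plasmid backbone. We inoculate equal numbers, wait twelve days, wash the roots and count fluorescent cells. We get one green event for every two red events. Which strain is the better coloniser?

You cannot tell yet, because you have counted only plasmid carriers. Some wild rhizobia readily lose these vectors, par genes notwithstanding. Equal populations would give exactly this result if half the green strain had lost its plasmid. So put each strain on plants alone for twelve days, without antibiotic. Recover colonies on plain medium and test at least a hundred for the plasmid's marker. If you find loss, plate the mixture too, fingerprint the nonfluorescent colonies, and credit each to its own strain. Only then should you name a winner.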